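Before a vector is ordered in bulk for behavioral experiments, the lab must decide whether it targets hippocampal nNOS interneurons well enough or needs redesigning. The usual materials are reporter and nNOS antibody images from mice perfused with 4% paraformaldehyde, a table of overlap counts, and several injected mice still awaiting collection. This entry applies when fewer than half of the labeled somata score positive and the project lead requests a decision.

Postpone any redesign until you have recounted in tissue fixed briefly in 1% paraformaldehyde. Standard 4% fixation can roughly halve apparent overlap, probably by masking epitopes, and condemn a good vector.

1. Immerse fresh blocks in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Omit 4% perfusion, because trimming the post-fix alone may not restore staining.
2. Test one, two and four hours at 4°C, as no duration is established. Adopt the shortest that keeps morphology and reporter intact throughout.
3. Wash promptly, cryoprotect, freeze and section at 50 µm. Stain alongside 4% tissue with matching stimulation history, because evidence is sparse and antibodies may differ.
4. Compute 100 × double-positive somata / all reporter-positive somata per animal and fixation. Inspect processes too, since somatic counts miss cells stained only there.
5. Use thin optical planes, because pyramidal cells also stain after light fixation and cannot define background.
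6. Favor ordering if overlap meets the project's needs and injected recombinase-negative controls lack reporter. Labeling in those controls points to real leak.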